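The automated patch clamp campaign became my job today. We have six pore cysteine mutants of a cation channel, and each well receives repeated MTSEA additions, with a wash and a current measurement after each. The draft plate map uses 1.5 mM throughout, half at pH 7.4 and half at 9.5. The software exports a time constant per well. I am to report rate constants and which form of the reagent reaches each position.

I will reassign half the reagent wells at each pH to 0.1 mM. More replicates at 1.5 mM cannot show whether modification is already near its maximum speed. If slow uncovering of the cysteine is limiting, a tenfold loss of active reagent may merely double the time constant, and a more reactive thiolate may gain nothing. Reporting 1/(τC) would then give me a supposed constant that depends on dose.

My analysis will split total MTSEA into charged and neutral concentrations, using the measured pH and a charged fraction of 1/(1 + 10^(pH − 8.5)). For each mutant, I will regress τ on 1/C for each form without forcing the origin. I want one rising line with the conditions correctly ranked. Its intercept is τmin, and slope divided by intercept is the concentration giving half-maximal speed. Only a negligible intercept justifies a simple bimolecular constant.

The plate also needs reagent-free sweeps for rundown, internal cysteine and longer exposures for dilute wells. Support for the conformational explanation is slim, so each mutant gets its own fit without a claim about mechanism.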